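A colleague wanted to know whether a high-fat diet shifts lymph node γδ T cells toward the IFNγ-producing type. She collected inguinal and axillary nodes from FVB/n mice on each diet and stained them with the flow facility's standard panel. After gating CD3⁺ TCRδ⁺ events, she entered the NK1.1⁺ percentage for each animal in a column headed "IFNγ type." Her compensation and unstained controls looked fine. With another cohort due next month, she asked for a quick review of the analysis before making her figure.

Most people would start with NK1.1, as she did, because it is higher on CD27⁺, IFNγ-biased γδ cells in C57BL/6J mice. In FVB/n lymph nodes and lung, however, it is higher on CD27⁻, IL-17-biased cells, with lung Vγ6⁺ cells the notable example. A rise in her column could thus reflect a shift toward IL-17, the opposite of what its heading says. Good technical controls cannot reveal this, since they say nothing about which subset carries the marker.

She should relabel the column as NK1.1⁺ frequency. If her files include CD27, she can regate them now. Otherwise, the answer must come from the next cohort, handled as follows.

First, she should add CD27 and PD-1 to the panel, pooling nodes within each mouse if events are scarce. She should identify live, single CD45⁺ CD3⁺ TCRδ⁺ lymphocytes and place the CD27 threshold with a fluorescence-minus-one control.

Next, she should report the entire CD27⁺ fraction as IFNγ-biased and the CD27⁻ fraction as IL-17-biased. Counting only CD27⁺ NK1.1⁺ events would omit relevant cells for no established gain. NKG2D cannot rescue the original analysis either, as it leans toward CD27⁻ cells in both strains.

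She should then display each candidate marker against CD27, ideally including C57BL/6J nodes. The CD27⁺ gate should hold few CD3-bright, PD-1-high events, since these suggest Vγ6⁺ cells.

Finally, she should sort spare cells from either side of the threshold, give them three hours in PMA, ionomycin and brefeldin A, and stain for IFNγ and IL-17A. Any refinement, such as Ly6C, needs the same test and must improve purity enough to warrant the events it excludes.

These checks belong in both diet groups, because support for the strain difference is modest and diet could affect the markers. Even then, CD27 frequency describes a bias. It is not an exact count of producers, and some CD27⁻ cells also express Ifng.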